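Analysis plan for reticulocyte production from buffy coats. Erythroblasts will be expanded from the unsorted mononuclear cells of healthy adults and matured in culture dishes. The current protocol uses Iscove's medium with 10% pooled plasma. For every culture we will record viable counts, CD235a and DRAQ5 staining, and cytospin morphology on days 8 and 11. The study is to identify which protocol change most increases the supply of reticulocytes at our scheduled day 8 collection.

The customary first move would be to titrate plasma and erythropoietin. That leaves the base untested, although Iscove's medium gives only about a quarter enucleated cells on day 8, while human plasma-like medium (HPLM) gives over half, and more cells.

The primary comparison will therefore be between bases. Each donor's batch will be split between the two at equal density. Both will receive 10% plasma, 500 µg/mL holo-transferrin, 3 U/mL erythropoietin, 10 µg/mL insulin and 4 U/mL heparin, with fresh medium on days 3 and 6.

The primary outcome will be day 8 yield, calculated as cell count times the CD235a-positive, DRAQ5-negative fraction. Counts will exclude extruded nuclei under 7 µm, and cytospins will verify scoring. Yields will be compared within donors.

Whether Iscove's medium eventually catches up is unresolved, so day 11 yield will be secondary. Equal yields then would mean a gain in speed only. Poor results in both arms will prompt examination of cells and supplements. We will adopt HPLM if its day 8 yield is higher across donors.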